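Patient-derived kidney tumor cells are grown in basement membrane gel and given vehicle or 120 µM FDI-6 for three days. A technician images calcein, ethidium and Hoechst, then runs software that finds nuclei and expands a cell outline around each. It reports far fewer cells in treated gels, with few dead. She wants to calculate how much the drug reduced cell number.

Every outline here starts from a nucleus, which FDI-6 can make undetectable.

Question 1. How could that bias her result?

Answer. Cells lacking Hoechst signal are silently omitted, exaggerating cell loss, while fragments can be counted as extra cells.

Question 2. Does scarce ethidium staining exclude this?

Answer. No, affected cells may remain unlabeled. She should look for calcein bodies without nuclei.

Question 3. What should she do?

Answer. She should segment calcein without nuclear seeds, add dead cells, and assign DNA afterward. She then compares cell totals, reporting the fractions with undetectable and fragmented nuclei for each gel.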